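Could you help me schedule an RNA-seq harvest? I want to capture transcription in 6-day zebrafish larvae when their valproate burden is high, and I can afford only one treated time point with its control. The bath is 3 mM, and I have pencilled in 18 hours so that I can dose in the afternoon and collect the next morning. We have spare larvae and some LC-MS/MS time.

Spend the instrument time before booking the sequencing. The longest soak need not give the highest burden, since these larvae can change how they absorb and clear a drug. By morning, valproate may be back near its five-minute level, around 1% of the bath and a third of its one-hour level. Findings differ among labs, so check with washed pools at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Harvest near the measured maximum, allowing time for transcripts to respond, and assay a sibling pool from that harvest.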